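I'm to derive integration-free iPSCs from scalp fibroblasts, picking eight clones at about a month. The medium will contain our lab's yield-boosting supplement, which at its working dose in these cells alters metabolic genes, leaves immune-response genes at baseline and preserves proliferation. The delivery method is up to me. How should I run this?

Growth arrest would be the obvious objection, but the cells keep dividing at this dose. I'd normally use Sendai, and that means combining an enhancer with a vector that must go on replicating. An enhancer that arms the cell against viruses can bring such a vector to a stop. CM272 probably does this, inducing interferon genes and potentially leaving no Sendai colonies, so it calls for omission or another vector.

That explanation requires the additive to turn antiviral genes on, however, and ours leaves them at baseline in these very cells. The warning doesn't apply. I'll transduce with Sendai at the standard dose, include the supplement, seed our usual number of wells and pick colonies as they mature.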